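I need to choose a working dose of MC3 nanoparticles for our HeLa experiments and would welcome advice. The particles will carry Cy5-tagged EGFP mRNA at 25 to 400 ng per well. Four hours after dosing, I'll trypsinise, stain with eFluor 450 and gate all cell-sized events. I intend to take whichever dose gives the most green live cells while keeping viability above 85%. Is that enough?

Your viability figure will be too generous. Rising doses produce membrane-damaged cells with low forward scatter, nearly normal uptake and practically no early GFP. About half pass eFluor 450, lowering apparent transfection too. If the dye enters them less readily than other stains, that would explain the shortfall.

At each dose, back-gate Cy5-positive, GFP-negative "live" events onto scatter, and stain an unfixed aliquot with propidium iodide/Annexin V, which detects them all. Report frequency and expression for each scatter population separately, and apply your 85% threshold to the propidium iodide/Annexin V result.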